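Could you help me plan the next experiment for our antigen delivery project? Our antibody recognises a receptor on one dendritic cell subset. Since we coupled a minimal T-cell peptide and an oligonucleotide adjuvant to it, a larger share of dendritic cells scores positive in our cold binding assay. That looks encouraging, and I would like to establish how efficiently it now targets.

Extra positive cells can appear when cargo does its own binding. Even chilled, receptor-negative dendritic cells may capture a conjugate through its minimal peptide or oligonucleotide, producing fluorescence that receptor blockade leaves behind. Counting positives then exaggerates targeting.

Stain with your conjugate and a comparably loaded isotype after 15 minutes with free peptide (15 µM), non-stimulatory phosphorothioate oligonucleotide (5 µM) or unlabelled antibody (100 µg/ml), individually and together. Peptide binding is known from just one epitope, so let this test decide. If peptide competes, lengthen it or genetically fuse the whole antigen.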